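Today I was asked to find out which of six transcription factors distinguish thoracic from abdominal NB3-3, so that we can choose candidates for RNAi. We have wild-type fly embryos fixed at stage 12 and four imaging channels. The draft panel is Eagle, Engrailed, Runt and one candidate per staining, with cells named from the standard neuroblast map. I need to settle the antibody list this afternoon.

Above all, I must replace Runt with Msh. The thorax has a fifth Eagle-positive neuroblast, tentatively named NB3-4, in the very spot that NB3-3 occupies in the abdomen. Thoracic NB3-3 is its lateral neighbour. Eagle, Engrailed and Runt cannot tell them apart, but only NB3-4 has Msh.

If I went by the map, differences between two lineages would look like regional regulation within one. Eyeless, for example, would seem specific to thoracic NB3-3, although it really belongs to NB3-4. We could spend months knocking down the wrong genes.

I will first exclude the two Engrailed-positive cells, NB7-3 and NB6-4, the latter a glioblast in the abdomen. That should leave three Eagle-positive neuroblasts per thoracic hemisegment and two per abdominal one. I will measure each candidate only in the Msh-negative cell, leaving out NB3-4 medially and NB2-4 anterolaterally. A separate Ems staining can confirm my choice.

Because support for the extra cell is still narrow, I will also tally how often all five appear in our embryos.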